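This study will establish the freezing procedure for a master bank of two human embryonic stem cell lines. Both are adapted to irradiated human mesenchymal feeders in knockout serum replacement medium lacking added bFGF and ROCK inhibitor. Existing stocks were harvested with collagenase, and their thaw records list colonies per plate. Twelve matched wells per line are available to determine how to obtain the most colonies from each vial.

We will compare Accutase single cells with collagenase clumps, freezing one well per vial. Defaulting to clumps can sacrifice colonies on these feeders, plausibly because single cells supply far more founders. Triplicate recovery wells will contain fresh mesenchymal feeders and no added bFGF, which suppresses single-cell recovery here. The endpoint is the mean day-12 count of undifferentiated, alkaline phosphatase-positive colonies divided by the fraction of a harvested well seeded. Because prior evidence is limited, each line's own yield will decide, subject to normal karyotype and pluripotency markers.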